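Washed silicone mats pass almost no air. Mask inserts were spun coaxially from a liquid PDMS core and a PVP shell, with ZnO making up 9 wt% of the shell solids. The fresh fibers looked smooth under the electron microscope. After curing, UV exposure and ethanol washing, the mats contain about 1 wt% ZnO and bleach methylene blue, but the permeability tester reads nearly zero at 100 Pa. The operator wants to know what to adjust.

Most people would first reduce the ZnO in the shell, but even modest loadings can leave a film. The shell holds each fiber's shape until washing, when the cores can merge. Particles may hinder crosslinking or encourage core-shell mixing, although neither mechanism is proven. Good fresh fibers and low residual ZnO therefore offer no reassurance. Image a washed piece to confirm fusion, then change the order of work.

1. Spin with a ZnO-free shell onto mesh at 100 °C, and cure at that temperature for 24 hours.
2. Rinse three times with ethanol.
3. Immerse the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of the membrane's mass. Divide ZnO mass by concentration to get the volume.
4. Illuminate at 365 nm and 5 mW/cm² for two hours, then rinse and dry.

Before further dye tests, look for separate fibers and a mask-like airflow of 80–180 L/(m²·s) at 100 Pa. Include several particle-free mats, since spinning alone causes considerable scatter. Bleaching cannot show that the pores are open, because sealed films bleach dye too.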